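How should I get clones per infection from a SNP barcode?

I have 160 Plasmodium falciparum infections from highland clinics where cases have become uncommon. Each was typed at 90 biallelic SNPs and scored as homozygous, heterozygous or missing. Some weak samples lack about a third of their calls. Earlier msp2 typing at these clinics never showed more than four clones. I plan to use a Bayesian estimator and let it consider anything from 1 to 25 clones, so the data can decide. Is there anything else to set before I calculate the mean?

Change that range first. In THE REAL McCOIL's categorical method, set maxCOI to 4, provided you trust the msp2 typing, and put the starting value, M0, inside it, say at 2.

You would expect homozygous calls to rule out high counts. At low transmission, however, a generous cap can let a single-clone sample with no heterozygous calls receive an estimate in the teens. Samples with many missing or minor-allele calls are most exposed, and a few such errors can inflate your mean. This evidence comes from simulations and the cause is unsettled, so check your own fit.

Tabulate each sample's fractions of missing, heterozygous and homozygous minor-allele calls. For an estimate of m unrelated clones, the heterozygous fraction should be near the average of 1 − p^m − (1 − p)^m over called loci, where p is the allele frequency. Distrust high estimates that fall well short.

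Then rerun with other caps and starting values, comparing individual samples, including those called single-clone. Jumps in homozygous samples are artifacts. If samples at 4 have enough heterozygosity to support more clones, raise the cap, because a low one hides complex infections.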